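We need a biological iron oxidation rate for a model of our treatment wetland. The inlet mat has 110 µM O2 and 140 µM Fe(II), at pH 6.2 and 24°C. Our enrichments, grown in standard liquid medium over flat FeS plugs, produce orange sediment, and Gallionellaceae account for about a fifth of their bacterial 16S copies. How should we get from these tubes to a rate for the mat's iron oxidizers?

Rebuild the enrichment before measuring rates. Your cells settle with their oxides onto nearly anoxic FeS, so you may be selecting organisms unlike those active at the inlet.

Set 1–2 mL of 0.5% agarose medium in a 10 mL tube. Tilt it about 45° and set 0.5–0.8 mL of FeS agarose on one side, leaving an uncovered shelf to catch cells. Add 4 mL of liquid matched to the wetland's major ions, pH and alkalinity, under air. Monitor the shelf in sterile tubes for two weeks, adjusting plug size or liquid depth toward your inlet O2 and Fe(II).

Grow 10^-4 to 10^-6 dilutions of fresh mat for 14 days in darkness at 24°C, screen shelf precipitates by qPCR and purify by repeated dilution. This design has been tried at few sites, so check that your lineage is common in the mat.

Then measure Fe(II) loss in FeS-free medium at inlet conditions, subtract the loss in killed controls containing similar oxides, and divide by direct cell counts.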